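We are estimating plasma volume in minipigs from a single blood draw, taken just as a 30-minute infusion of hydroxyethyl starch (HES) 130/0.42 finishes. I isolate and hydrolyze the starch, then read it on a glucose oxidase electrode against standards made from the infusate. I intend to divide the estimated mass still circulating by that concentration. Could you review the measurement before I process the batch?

Change the readout first. Your electrode responds to unsubstituted glucose, just as an enzymatic color assay does. Circulating HES becomes more substituted, and most of that change is complete by the end of infusion. Drawing promptly therefore still gives a low concentration, which inflates your volume.

Take samples and infusate standards through identical hot alkali digestion, ethanol precipitation, acid hydrolysis, and neutralization. Split each hydrolysate between the electrode and an o-toluidine assay, which also counts substituted glucose. Use the o-toluidine concentration as your denominator.

Expect it to exceed the electrode result by around 15–30%. For a given circulating mass, the electrode would overstate volume by that same percentage. Your mass estimate must separately allow for losses during infusion.

Verify that the two readouts agree on blank plasma spiked while ice-cold and worked up immediately. Do not adjust either to make the animal samples agree. Evidence for the range is limited to one product in pigs, so measure your own gap instead of applying a fixed multiplier.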